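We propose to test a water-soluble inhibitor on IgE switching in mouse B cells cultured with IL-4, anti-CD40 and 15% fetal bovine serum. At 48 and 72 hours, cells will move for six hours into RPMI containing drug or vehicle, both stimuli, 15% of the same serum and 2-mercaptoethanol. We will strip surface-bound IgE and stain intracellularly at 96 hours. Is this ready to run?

Review: Temporary transfers into another medium make me check what gets left behind, because losing a background ingredient can weaken a response and imitate inhibition. For IgE, that ingredient is the glucocorticoid in serum. Two six-hour periods without serum reduce IgE switching, with IgG1 nearly unaffected, and call for about 100 ng/mL corticosterone or dexamethasone.

That problem requires the supply to be interrupted, however. This dosing medium carries the same serum at the same concentration, so the cells keep their usual glucocorticoid throughout. No added steroid or extra control is needed, and the experiment can run as written.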